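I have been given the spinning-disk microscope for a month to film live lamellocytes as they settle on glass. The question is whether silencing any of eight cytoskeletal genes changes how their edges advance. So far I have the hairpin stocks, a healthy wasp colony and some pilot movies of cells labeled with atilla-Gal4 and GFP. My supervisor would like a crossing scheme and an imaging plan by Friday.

My movies will only be informative if the protein is gone before filming. Although atilla-Gal4 labels the right cells, it comes on during a differentiation that takes only about two days. Leftover protein could keep the edges moving normally.

I will use Tep4-Gal4, Bloomington 76750. I think of it as a prohemocyte driver, but it is also active in lamellocytes, more strongly than atilla-Gal4. HmlΔ-Gal4 is off in these cells, and Hemese-Gal4 would also affect plasmatocytes.

1. I will combine Tep4-Gal4 with UAS-Lifeact-GFP, cross it to at least two hairpins per gene and rear the offspring at 25°C.
2. Luciferase RNAi will be my negative control, and Rac2 RNAi should give stellate cells, as would frl or Cdc42. WAVE and Arp2/3 are unsuitable because lamellocytes look normal without them.
3. After infestation, I will bleed third instars onto glass coated with 0.5 mg/ml concanavalin A. I will reject prepupae, whose lamellocytes are bigger and longer.
4. I will film one hour of spreading and track area and circularity, 4π × area / perimeter². Dorsal ruffles get their own count because they can increase within an unchanged outline.
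5. I will then fix the cells, stain with phalloidin and anti-Atilla, and check that Atilla and GFP levels match the controls.
6. Wherever I have an antibody, I will look for target loss in lamellocytes and retained signal in nearby plasmatocytes, especially before believing an uneventful movie.

The case for this driver over others rests on reporter brightness, and the value of its early start has not been isolated. I can compare drivers here using one nuclear reporter and background-normalized intensity. Depletion of targets beyond Frl and WAVE still needs checking. If lamellocyte numbers drop, I will retest with a later driver, and any claim about immunity must wait for an encapsulation assay.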